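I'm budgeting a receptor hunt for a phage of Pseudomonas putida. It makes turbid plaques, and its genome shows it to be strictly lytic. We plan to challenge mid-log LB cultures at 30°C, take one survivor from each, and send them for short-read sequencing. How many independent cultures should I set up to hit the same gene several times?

Turbid plaques usually suggest lysogens, but your genome rules those out.

Your calculation does, however, treat each survivor as a mutant, under conditions where killing may be incomplete. When cells display little of what an agent attacks, unchanged ones can persist and vastly outnumber rare resistant ones. More replicates then just supply more parental genomes.

LUZ24-like phages on P. aeruginosa PAO1 can fail to select in LB yet succeed in acetate minimal medium, probably because growing LB cells have about tenfold less of the receptor, Psl. Results vary between labs, and for your organism this is only a suspicion.

Before fixing a number, establish where the parent dies. Compare 24-hour growth curves in LB and a couple of defined media, starting from 10⁵ CFU/mL, with and without phage at MOI 1. Choose one with visible clearing, even if that is LB, and hold to it through preculture, selection, purification and retesting. Then run 90 wells, adjust the inoculum until 20–80 stay clear, and budget for perhaps ten confirmed mutants from separate wells, plus the parent.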